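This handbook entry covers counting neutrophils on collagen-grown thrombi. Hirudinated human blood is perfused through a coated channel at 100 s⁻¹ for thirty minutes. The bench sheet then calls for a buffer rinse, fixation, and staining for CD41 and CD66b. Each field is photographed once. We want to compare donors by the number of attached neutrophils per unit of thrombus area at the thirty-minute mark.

These counts arise from cells recruited while blood was flowing. Rinsing causes trouble when live crawling is tracked afterward, because neutrophils slow and lose their upstream preference without flowing blood. Here the readout is one image of fixed cells, so follow the sheet.

1. Rinse gently at thirty minutes, because unattached cells would obscure the count.
2. Fix immediately, so that attached cells stay in place.
3. Stain and photograph all channels identically, so that donors are comparable.
4. Divide neutrophil number by thrombus area, because platelet coverage varies.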